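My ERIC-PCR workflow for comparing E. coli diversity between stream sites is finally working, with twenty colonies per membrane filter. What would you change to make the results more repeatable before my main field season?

I'd standardise the template first. Restreak each colony, grow for a fixed time, and use about 50 ng of purified DNA per reaction, since boiled lysates vary. Stick to one cycler and buy a season's polymerase and primers from single lots.

Fix the gel conditions too, for example 1.5% agarose at 4 V/cm to a set distance, with ladders every six lanes. Include a reference strain and blank in every run, and mix sites across gels so batch effects don't mimic site differences.

Before the season, run ten isolates from fresh cultures on three days, and use their replicate similarity to set your genotype cutoff. If it stays below about 85 to 90%, try BOX-PCR.

Twenty colonies can undersample streams, so check rarefaction curves, take three independent samples per site, and freeze every isolate.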